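Counting stained parasite vacuoles is meant to show how well a cell delivers defence proteins to them. After heavy interferon induction, a kinase that hinders delivery can go unnoticed, possibly because its target is in excess. Lowering induction and measuring brightness uncovers the inhibition.

The bacterial two-hybrid assay, which turns protein binding into colony colour, can likewise overlook damaging mutations. Membrane anchoring or neighbouring proteins may hold the partners together regardless, whereas isolated domains reveal the weakness. Each assay appears to have a reserve that absorbs a real loss.

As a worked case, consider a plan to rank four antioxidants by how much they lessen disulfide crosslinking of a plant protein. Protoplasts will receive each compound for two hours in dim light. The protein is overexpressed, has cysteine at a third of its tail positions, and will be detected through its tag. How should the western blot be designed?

A subunit with many potential ties also has a reserve. Its extra bonds, like surplus defence protein or a supporting membrane, probably maintain the signal through substantial losses. An effective antioxidant could therefore rank level with solvent alone.

Such a protein can be entirely oligomeric in every non-reduced lane, so the design needs a matched reductant series. Unlike the earlier remedies, this leaves the cells and construct unchanged. Prepare lysates with 100 mM N-ethylmaleimide and divide them among, provisionally, 0, 1, 4, 10 and 30% β-mercaptoethanol. Even 4%, about 0.57 M, may give only partial reduction. Hold protein concentration, time and temperature constant, and transfer the entire gel. Rank the compounds by oligomer fraction at a dose where the solvent control shows both monomer and oligomer.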